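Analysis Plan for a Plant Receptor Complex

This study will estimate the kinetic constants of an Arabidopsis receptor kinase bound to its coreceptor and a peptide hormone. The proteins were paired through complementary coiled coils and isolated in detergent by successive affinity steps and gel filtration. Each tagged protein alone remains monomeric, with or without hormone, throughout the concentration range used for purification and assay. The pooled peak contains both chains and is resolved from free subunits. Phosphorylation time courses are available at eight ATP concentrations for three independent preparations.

We will divide each blank-corrected initial rate by the molar concentration of the purified complex and assign that activity directly to the heterodimer.

Direct assignment would be unsafe if either subunit formed a stable homodimer, as some receptors do on binding ligand. A homodimer of similar size can accompany a weak heterodimer through tethering and repeated purification, so that the measured rate reflects both. Here, each protein remains monomeric even with hormone, and the column separates free chains from the complex. No competing dimer is available, so the analysis needs neither a composition correction nor selective interface mutants.

The calculations will proceed in the following order.

1. We will convert signal to product concentration using standards prepared in the same detergent buffer, and subtract the matching reaction without enzyme.

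2. We will fit a straight line to the early part of each time course, using only points at which less than about a tenth of the limiting substrate has been consumed. The slope is the initial rate, v.

3. We will obtain the complex concentration, E, from buffer-corrected absorbance at 280 nm. The extinction coefficient will include one copy of each tagged chain and any contribution from bound hormone. Any error in E passes directly into turnover, so readings will be repeated.

4. We will fit v/E = k_cat × [ATP]/(K_m + [ATP]) by nonlinear regression, separately for each preparation, and inspect the residuals. If the rates do not approach a plateau, we will report only k_cat/K_m.

5. We will give the individual estimates along with their mean and standard deviation. The preparation will be the unit of replication, and repeated wells will count as technical replicates.

The constants will be reported as apparent values at the fixed concentration of phosphate acceptor. They will describe the hormone-bound, tethered heterodimer in detergent, whose behavior may differ from that of untethered receptors in a plant membrane.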